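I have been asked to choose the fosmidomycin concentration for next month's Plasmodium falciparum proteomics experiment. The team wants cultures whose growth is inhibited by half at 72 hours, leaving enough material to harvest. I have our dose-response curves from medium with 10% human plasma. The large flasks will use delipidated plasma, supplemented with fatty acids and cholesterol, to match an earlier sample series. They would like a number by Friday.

Copying our IC50 would overdose the flasks. Even 10% plasma blunts fosmidomycin by supplying salvageable lipid, probably geranylgeraniol, which our supplements cannot replace. I expect delipidation to cut the IC50 roughly threefold. Evidence for that figure is slim, so I will pilot twofold dilutions spanning sixteenfold either side of one third of our value, run the same donor's whole plasma alongside, and use the measured delipidated IC50. I won't describe the samples as salvage-free, since residual lipid or erythrocytes may still provide prenols. Lipid-rich albumin would provide them too.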